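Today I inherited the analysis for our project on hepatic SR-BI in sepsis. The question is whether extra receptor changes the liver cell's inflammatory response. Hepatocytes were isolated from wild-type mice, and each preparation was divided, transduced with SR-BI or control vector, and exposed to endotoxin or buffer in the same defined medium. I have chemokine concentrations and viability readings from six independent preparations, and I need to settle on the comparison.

Blaming a difference on adrenal insufficiency would be a mistake here. That concern arises in living mice, where excess liver SR-BI can deplete adrenal cholesterol and blunt corticosterone during sepsis, so survival studies need steroid and vehicle arms for each genotype. My cells acquired the transgene after isolation and shared one medium. No adrenal gland could have treated them differently. I will compare endotoxin responses between vectors as usual, pairing by preparation and checking viability, and report any difference as an effect in cultured hepatocytes.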